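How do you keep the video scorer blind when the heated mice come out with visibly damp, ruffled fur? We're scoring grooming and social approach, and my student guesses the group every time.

You can't reliably blind someone to visible wet fur, so I'd remove the difference before filming or let software do the scoring. The dampness is probably saliva spread for cooling, and it matters beyond blinding, because a wet coat itself provokes grooming and may change how another mouse responds.

If your question allows it, give both groups the same recovery period in a dry cage with clean bedding at room temperature. Start with 30 to 60 minutes, and use a few pilot animals to find when coat and body temperature are back to normal. Avoid towelling or blow-drying, since both add stress and can alter grooming. The drawback is that you could miss a short-lived effect of heating.

If you need to test straight away, automate the main measures. Social approach is easy to get from tracking, as time near the occupied versus the empty cup, and keeping the stimulus mouse enclosed limits its reaction to the wet coat. Grooming needs a classifier, such as DeepLabCut with SimBA, or DeepEthogram. Train and validate it on both damp and dry mice, because it can learn the coat too. Silhouette video may hide enough for manual scoring of approach, but tends to lose fine grooming movements.

For grooming, I'd also add an unheated group lightly misted with warm water. It shows how much wetness alone contributes and makes dampness a less reliable clue, although water isn't a perfect match for saliva. Misting every animal is an alternative, but then you're measuring induced grooming.

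For the existing videos, have someone else code and shuffle the files, trim off the transfer, and use a fresh scorer who doesn't know the hypothesis. Fix the definitions beforehand, including what ends a bout, and double-score about 20%. Ask scorers to record their group guess for each clip, so you can tell whether the masking works. If they still guess correctly, report that coat condition prevented full blinding and lean on the automated measures.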